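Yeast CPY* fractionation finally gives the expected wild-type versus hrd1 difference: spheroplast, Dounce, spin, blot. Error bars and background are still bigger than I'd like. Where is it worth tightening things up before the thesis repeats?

I'd start with spheroplasting and lysis, since variable ER rupture adds both scatter and background. In order of payoff:

1. Standardize the cells. Harvest at OD600 0.6 to 0.8, use one Zymolyase lot, and digest to the same endpoint, such as an 80% OD drop on dilution into water.
2. Homogenize gently. Fix the volume, pestle and stroke count, keep everything cold with about 250 mM sorbitol, and process the strains side by side.
3. Clean up the spin. After clearing debris, use 100,000 g for 30 to 60 minutes and take only the top two thirds of the supernatant.
4. Measure leakage every time. Blot Kar2 or Pdi1 for lumenal escape and Pgk1 for cytosol recovery, and set your rejection cutoff beforehand.
5. Quantify supernatant CPY* as a fraction of total, within the linear range, because hrd1 cells accumulate more. A lane lacking CPY* or its tag will identify antibody background.

Include protease inhibitors, plus fresh 10 mM NEM at lysis if you're following ubiquitinated species.

Before the repeats, split one culture into three parallel preps and load one of them three times. That shows whether the scatter comes from the prep or the blot. Then fix the protocol and run three or four independent cultures, pairing the strains each day.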